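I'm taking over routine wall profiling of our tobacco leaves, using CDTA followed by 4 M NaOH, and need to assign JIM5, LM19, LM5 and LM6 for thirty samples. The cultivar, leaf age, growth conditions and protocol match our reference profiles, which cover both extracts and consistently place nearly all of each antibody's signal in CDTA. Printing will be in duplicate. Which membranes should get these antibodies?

Using one extract per antibody would save stock, though it means trusting the other to hold little of interest. That trust fails when an extraction pattern is borrowed from material that behaves differently. With spikemoss, CDTA alone would make pectin look scarce, because most of its epitopes emerge in NaOH. I would have to keep even JIM5 on that extract, since it still finds homogalacturonan after 4 M alkali.

Am I borrowing a pattern, then? Our reference profiles describe this very tissue, grown and extracted the same way, and they include the NaOH fraction for all four antibodies. Its contribution is already known to be negligible. I'll put the pectin antibodies on the CDTA membranes, as is conventional, and run all thirty samples.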